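How many things does one substitution change?

The yeast origin recognition complex binds DNA and hydrolyses ATP. A mutant used to block hydrolysis also loses ATP-stimulated DNA binding in stringent assays. Anyone who attributes all its defects to hydrolysis gives that reaction too much credit.

In a bacterial kinase that controls polysaccharide output, swapping tail tyrosines for phenylalanine prevents their phosphorylation. It probably also breaks a contact between subunits, so the supposedly unphosphorylated mutant can behave like the phosphorylated protein. Each experiment disturbs something that its designer meant to preserve.

**Exercise**

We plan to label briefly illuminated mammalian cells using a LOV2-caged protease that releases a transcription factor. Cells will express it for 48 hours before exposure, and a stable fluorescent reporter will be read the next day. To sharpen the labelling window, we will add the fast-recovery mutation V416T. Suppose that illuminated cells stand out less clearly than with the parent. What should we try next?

**Solution**

The design assumes that a mutation adjusts one property independently, but properties built from the same structure can be lost together. Recovery stands where hydrolysis and phosphorylation stood, while caging may be the unintended loss. If so, reporter would build up before exposure. We might blame poor contrast on overly quick shutoff, add more light, and leave the background untouched.

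Mutations that speed or slow recovery often make yeast LOV2–Cre active in darkness. Other labs see mixed outcomes, so check whether this protease suffers likewise. Compare the mutant, the parent and several alternatives, including T418S, with and without light over the full schedule. Leak should appear as extra reporter in unlit wells. Drop leaky or unresponsive variants, then test the remainder with pulses every 10 and 60 seconds. A faster variant should fall behind during long gaps and catch up during short ones, though its advantage may be far smaller than the isolated domain suggests.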